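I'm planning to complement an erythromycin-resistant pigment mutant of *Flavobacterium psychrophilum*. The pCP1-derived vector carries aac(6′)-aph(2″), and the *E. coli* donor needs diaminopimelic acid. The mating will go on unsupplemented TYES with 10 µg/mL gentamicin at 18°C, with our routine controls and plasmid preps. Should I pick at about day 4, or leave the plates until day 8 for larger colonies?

The mutant's existing resistance might seem an obstacle, but it is to erythromycin, and your vector is selected with a different drug.

Your plan does resemble one that goes wrong, since you are trusting growth to identify carriers among a mass of non-carriers. That fails when the non-carriers grow too. In this species, tetracycline-TYES can give hundreds of plasmid-free colonies by days 6–7, making a failed mating look successful.

Although its cause is unknown, that background belongs to tetracycline selection, and you aren't using any. Your marker and dose are the ones that give true transconjugants in 3–4 days without it, and they suit complementation of erythromycin-resistant mutants. There is no need to alter the vector or wait for bigger colonies. Pick at about day 4, restreak, do your usual preps and go on to score the pigment.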